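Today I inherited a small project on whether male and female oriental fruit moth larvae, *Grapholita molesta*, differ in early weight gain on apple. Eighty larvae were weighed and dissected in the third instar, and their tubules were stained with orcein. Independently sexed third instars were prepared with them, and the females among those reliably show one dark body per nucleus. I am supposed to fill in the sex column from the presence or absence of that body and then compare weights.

What would spoil this comparison is a set of females hiding in the male group. I know that can happen when W chromatin is read late in development. It may disappear from the huge nuclei of last-instar *Lobesia botrana*, and even in *G. molesta* it is relatively small by the fifth instar and splits into pieces in adults. With older material I would want to establish what a negative meant before using it.

But these animals were dissected as third instars, which is when this species shows the body clearly. It is the stage I would have picked myself, and the known females prepared alongside them show that it works in our hands. A good preparation with no body is a male.

So the job goes ahead as described. I'll hide the weights while I read, scan plenty of nuclei for each larva, and enter female wherever the body recurs and male wherever it is lacking. Then I'll uncover the weights and compare the two groups, with no adjustment to the sex counts.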